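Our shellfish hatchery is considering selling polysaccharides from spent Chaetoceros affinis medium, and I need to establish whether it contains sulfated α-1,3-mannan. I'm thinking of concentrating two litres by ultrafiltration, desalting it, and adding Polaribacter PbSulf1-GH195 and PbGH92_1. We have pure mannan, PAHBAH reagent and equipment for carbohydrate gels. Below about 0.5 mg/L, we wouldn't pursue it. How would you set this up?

Your preparation may be enough, but a blank alone wouldn't justify abandoning the idea. Enzymes that digest pure mannan can be inactive on unpurified Conticribra weissflogii medium. The support for this is no firmer than anecdote, and it isn't established for your species or for desalted concentrates. Dilution could be responsible, which ultrafiltration would address. Other sulfated glycans might instead inhibit the enzymes, and you would concentrate those too.

1. Default to narrow-window anion exchange, which addresses both possibilities. For C. weissflogii, other anionic glycans wash off at 0.5–1.2 M NaCl and mannan is collected at 1.35–2.5 M. Start there, but keep the other fractions, since your material may elute differently.
2. Desalt into a small, known volume, expecting to lose around a fifth. You can use ultrafiltration and desalting alone if the result passes steps 5 and 6.
3. Spike sample and buffer with the same measurable amount of pure mannan, near what 0.5 mg/L would become after concentration. Include unspiked and heat-inactivated controls.
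4. Digest with each enzyme at 0.01–0.1 mg/mL in 10 mM MOPS, pH 7.5, containing 500 mM NaCl and 3.5% sea salts. Read reducing ends with PAHBAH.
5. Compare the signal gained from the two spikes. Matching gains show that the enzymes work in your sample, and a smaller sample gain shows interference.
6. Find the detection limit with a pure mannan dilution series. Divide it by your concentration factor and the fraction recovered, and confirm that it is below 0.5 mg/L.
7. For qualitative confirmation, run a fluorophore-assisted carbohydrate gel. PbSulf1-GH195 gives an oligosaccharide ladder, and adding PbGH92_1 gives a mannose-6-sulfate band. A broad 0.5–5 M fraction works for this with C. affinis, although it doesn't exclude the suspected inhibitors.

If either check fails or is skipped, call a blank inconclusive, enrich and repeat with the spike. If both pass and neither the assay nor the gel shows product, report "not detected" with the limit and shelve the idea for this medium.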